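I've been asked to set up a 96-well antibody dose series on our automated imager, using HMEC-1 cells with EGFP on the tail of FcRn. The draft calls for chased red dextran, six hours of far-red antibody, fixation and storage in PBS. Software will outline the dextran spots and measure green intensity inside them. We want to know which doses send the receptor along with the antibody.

My worry is what the software will call zero. With these cells and this construct, dextran spots can hold ligand and show no GFP, even fixed and sitting in neutral buffer, while saponin-treated cells show both in LAMP-1 compartments. Automation would just repeat that miss across the plate.

Perhaps the lysosomes stay acidic, or perhaps LAMP-1 takes in late endosomes where the tag is still undigested. I don't need to settle that to use the preparation that has revealed the receptor.

So I'll change both the staining and the outlines. Each well gets 3.4% paraformaldehyde for 15 minutes, followed by 0.25 mg/mL saponin in neutral PBS for 20, all at room temperature. Next comes anti-LAMP-1 at 10 μg/mL, then a red secondary in 0.25 mg/mL saponin, with dextran omitted to free that channel. I need untransfected and ligand-free wells on every plate, and neutral buffer for imaging.

I won't let the analysis label dark wells "recycled". I'll segment on LAMP-1 and plot receptor signal in late endosomes/lysosomes against dose.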